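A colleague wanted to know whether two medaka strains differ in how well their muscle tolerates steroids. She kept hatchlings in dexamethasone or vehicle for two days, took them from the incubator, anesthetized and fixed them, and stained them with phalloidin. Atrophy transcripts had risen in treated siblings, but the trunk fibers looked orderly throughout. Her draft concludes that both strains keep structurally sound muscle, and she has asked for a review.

These fish went from a quiet dish into fixative without having to work their muscles. In zebrafish, steroid-treated fibers can stay attached despite induced atrophy genes, probably because resting larvae barely strain them. Her images therefore leave open whether either strain is fragile.

I recommend repeating the experiment with a final period of heat to provoke swimming. The zebrafish starting point is 39 °C for 1 hour, with the animals awake. Evidence for that setting is limited, and medaka tolerate heat differently, so she should first adjust it until treated fish of the reference strain show mild damage and vehicle fish stay nearly intact.

She should then run both strains with and without drug and heat, checking that they swim similarly. Only afterward should she record deaths, anesthetize, and promptly fix. A blinded scorer can count curled fibers that have recoiled from somite boundaries and compare severity classes between strains. Because heat also stresses proteins directly, the revised claim should concern susceptibility to detachment under heat challenge.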